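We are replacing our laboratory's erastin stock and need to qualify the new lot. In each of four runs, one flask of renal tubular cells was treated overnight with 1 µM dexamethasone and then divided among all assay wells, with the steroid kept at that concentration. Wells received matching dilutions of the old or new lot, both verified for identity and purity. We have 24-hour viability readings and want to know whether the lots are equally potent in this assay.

Erastin death curves can cross when one group receives dexamethasone and another does not, apparently because ferritin induction and reduced iron eventually outweigh glutathione depletion. Here, both groups share one steroid exposure, so those responses cannot separate the lots. The usual endpoint comparison is sufficient.

We will normalize viability to solvent wells, fit four-parameter logistic curves, and calculate log(EC50 new / EC50 old) for each run. The new lot passes if the back-transformed 90% confidence interval of the mean falls within our preset equivalence limits.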